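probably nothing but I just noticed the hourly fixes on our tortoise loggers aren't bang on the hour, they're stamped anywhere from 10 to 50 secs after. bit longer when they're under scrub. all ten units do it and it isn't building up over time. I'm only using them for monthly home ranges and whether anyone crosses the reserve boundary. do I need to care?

No, that's normal, and you can use the data as they are. The logger wakes on the hour and stamps the fix once it has found enough satellites, which takes a little longer under scrub. Your intervals vary by only about 1%, and a tortoise will rarely move further than the GPS error in that time, so neither monthly home ranges nor boundary crossings will be affected.

Keep the original timestamps, and round a copy to the nearest hour if a package insists on regular intervals. When you look at crossings, ordinary position error can put an animal near the edge just over the line, so look for two or three consecutive fixes clearly outside before calling one definite.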